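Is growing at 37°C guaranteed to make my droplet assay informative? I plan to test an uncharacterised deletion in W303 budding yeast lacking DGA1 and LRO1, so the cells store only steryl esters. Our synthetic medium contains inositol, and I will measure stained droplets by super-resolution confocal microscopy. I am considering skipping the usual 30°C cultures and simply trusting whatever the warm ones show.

With steryl esters as the only store, droplets can be few and small at 30°C, and even seipin loss can look mild, so you could wrongly dismiss your gene. But no, warming isn't guaranteed. It gives more droplets and pronounced defects for Sei1 and Ldb16 mutants in BY-derived cells, and your background, inositol or gene might behave differently. It also alters membrane lipids. Grow parent, mutant and sei1Δ for 24 hours at both temperatures, and check viability. Stay at 30°C if sei1Δ is clearly abnormal there, and use 37°C if only warming reveals it. Without a clearly abnormal control, accept no negative.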